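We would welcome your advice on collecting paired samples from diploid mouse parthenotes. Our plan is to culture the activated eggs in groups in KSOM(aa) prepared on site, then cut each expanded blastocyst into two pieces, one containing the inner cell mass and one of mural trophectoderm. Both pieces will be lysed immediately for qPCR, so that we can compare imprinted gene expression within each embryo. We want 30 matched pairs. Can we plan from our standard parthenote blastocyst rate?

Paired samples of this kind arise from an embryo that develops as one piece and is divided only at harvest. All of its time in culture is therefore spent as an intact parthenote, and intact parthenotes form blastocysts well in home-made KSOM(aa).

The standard rate would mislead you if you separated the blastomeres at the 2-cell stage and grew each into a blastocyst. Those cultures develop erratically in this medium, even while intact embryos flourish. Your pieces go straight into lysis buffer and never have to grow, so that problem does not arise.

Activate and culture as usual. To find the number of eggs, multiply your normal yield of expanded blastocysts per egg by the fraction of dissections that give two usable lysates, and divide 30 by the result. If the dissection is new to you, practise on spare blastocysts to estimate that fraction. Label both tubes with the embryo's identity so that the analysis stays paired.

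Keep your present medium and plan from your standard rate.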